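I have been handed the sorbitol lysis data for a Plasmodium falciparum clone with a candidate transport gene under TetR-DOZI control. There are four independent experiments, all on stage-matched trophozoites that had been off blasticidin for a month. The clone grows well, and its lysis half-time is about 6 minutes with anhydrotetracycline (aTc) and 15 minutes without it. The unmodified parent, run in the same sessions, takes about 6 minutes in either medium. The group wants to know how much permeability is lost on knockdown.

Can I use the +aTc culture as my reference? That goes wrong when a tag, incomplete rescue by aTc or drug selection has already lowered transport. Both arms then share a defect that cancels from their ratio, and good growth would not warn me. Here, though, the parent was measured in the same sessions, and the clone on aTc lyses just as fast. The parent is also unaffected by aTc. My reference has normal activity, so I will use the ordinary two-arm comparison.

First, I will convert each half-time to a permeability measure, P = 1/half-time, because slower lysis means lower permeability. The rounded values give about 0.167 per minute with aTc and 0.067 per minute without it.

Second, I will calculate P(−aTc)/P(+aTc) within each experiment, which keeps cultures handled on the same day together. From the rounded values, this is 6/15, or 0.40.

Third, I will put an interval on that ratio. I will take the natural logarithms of the four ratios and calculate their mean and standard error. The 95% limits are the mean plus or minus 3.18 standard errors, using the t value for three degrees of freedom. Exponentiating the mean and limits returns them to the ratio scale. Repeated readings of one culture do not count as extra experiments.

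Fourth, I will subtract the ratio and its limits from one to express the result as a loss. I will plot the individual permeabilities, including the parent's, so that readers can see the measurements behind it.

My report will say that knockdown removes about 60% of sorbitol permeability, with the interval from the replicates. That figure describes the depletion achieved in this clone, since any remaining protein may still support transport. The data in hand answer the group's question, and I can do the analysis today.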